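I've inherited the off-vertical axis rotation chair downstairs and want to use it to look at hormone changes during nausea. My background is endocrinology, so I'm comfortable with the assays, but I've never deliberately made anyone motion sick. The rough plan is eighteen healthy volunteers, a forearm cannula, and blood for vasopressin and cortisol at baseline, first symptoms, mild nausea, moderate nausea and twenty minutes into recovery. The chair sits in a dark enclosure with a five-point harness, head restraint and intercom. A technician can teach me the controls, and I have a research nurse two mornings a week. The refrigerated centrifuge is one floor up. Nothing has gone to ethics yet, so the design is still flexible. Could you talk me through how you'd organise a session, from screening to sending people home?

I'd book two-hour sessions at a fixed morning time, piloting three people after ethics approval. Screen with the MSSQ-Short, excluding extreme susceptibility, vestibular disorders, migraine, pregnancy, fainting, cardiac disease and interfering medication, including oral oestrogens. Standardise breakfast and fluids.

Cannulate, rest them seated for 45 minutes, then take baseline. Start around 10° tilt and 60°/s for at most 20 minutes, collecting MISC symptom ratings every 30 seconds and at any change. Stop on request or at mild nausea (MISC 6), dropping the moderate stage. Even mild nausea can become vomiting within seconds, so list vomiting as expected in your ethics and consent forms. Plan for roughly one in four, though your chair's rate may differ. Keep a sick bag in their hand and rehearse rapid release with two staff.

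Drawing blood generally means stopping, so I'd replace symptom-stage samples with draws at 0, 5, 10, 20 and 40 minutes afterwards, catching early vasopressin and later cortisol. Log retching and vomiting throughout. Carry EDTA tubes upstairs on ice.

Discharge after an hour, once symptom-free and steady, with a lift home.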